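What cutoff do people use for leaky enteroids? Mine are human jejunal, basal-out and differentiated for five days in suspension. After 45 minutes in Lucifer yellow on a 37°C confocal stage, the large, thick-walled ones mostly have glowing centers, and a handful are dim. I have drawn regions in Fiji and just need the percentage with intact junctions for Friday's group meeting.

Those glowing centers may be your best enteroids. Differentiated cells can export Lucifer yellow into the lumen, probably using BCRP, and good junctions keep it there. A brightness cutoff could give you the answer backwards, so you need another imaging session.

Give them 100 µM dye at 37°C for roughly half an hour, checking that brightness has plateaued. Call that time zero. Leave the dye in, use medium containing calcium, and revisit around 40 enteroids over 90 minutes. For each, R is lumen signal over nearby bath signal, and R(t)/R(0) should stay near one if it is sealed. Now add enough EDTA to exceed the calcium plus magnesium. Half an hour later, previously sealed lumens should have faded toward bath level.

Pick the retention value that separates untreated from EDTA readings, and report the percentage that loaded, held and released. List never-bright ones as unresolved, since they could be leaky or poor transporters.

Not every lab sees this behavior and the evidence is sparse, so let your own loading and EDTA controls decide.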